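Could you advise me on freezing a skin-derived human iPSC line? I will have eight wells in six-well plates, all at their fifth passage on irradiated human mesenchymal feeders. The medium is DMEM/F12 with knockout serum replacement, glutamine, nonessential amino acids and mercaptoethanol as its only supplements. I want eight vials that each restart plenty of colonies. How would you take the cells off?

People often fret about feeders getting into the vial, but yours are irradiated and cannot overgrow the thaw.

I would think harder about what you are maximising. Advice aimed at keeping each unit alive can mislead when the goal is total output, since many units with poor odds may outproduce a few with good odds. Where that balance falls depends on the culture.

Your units are either clumps or individual cells, and the customary choice of clumps is likely to cost you colonies. With human mesenchymal feeders and a medium lacking bFGF, Accutase single cells recover better per vial than collagenase clumps, without ROCK inhibitor. Sheer numbers are a plausible reason, though the evidence is limited.

Rinse with PBS, then give each well 1 ml of Accutase at 37°C for roughly nine minutes, until the colonies disperse easily. Pipette gently, dilute with 4 ml of medium, strain, and spin at 200 × g for five minutes. Freeze one well per vial in your usual DMSO mixture, trying a matched pair against clumps before committing all eight. Thaw onto fresh mesenchymal feeders and resist adding bFGF, which reduces recovery here.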